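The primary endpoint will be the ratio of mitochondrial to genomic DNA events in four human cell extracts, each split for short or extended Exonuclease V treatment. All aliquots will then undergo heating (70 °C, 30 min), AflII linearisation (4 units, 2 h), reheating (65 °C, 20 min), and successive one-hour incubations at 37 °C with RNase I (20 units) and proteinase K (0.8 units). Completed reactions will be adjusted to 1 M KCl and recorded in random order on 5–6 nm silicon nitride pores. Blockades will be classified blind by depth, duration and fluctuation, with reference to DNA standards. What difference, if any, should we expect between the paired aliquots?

Let's follow the two kinds of DNA. Exonuclease V uses ATP to digest from free ends, so it removes linear genomic fragments while sparing mitochondrial circles. We then inactivate it at 70 °C, before AflII gives those circles ends. Long duplex DNA survives that heating, and AflII also cuts the remaining genomic DNA into pieces averaging a few kilobases, mostly distinguishable from long mitochondrial molecules.

Could longer digestion reduce our numerator too? It will remove already broken mitochondrial DNA, but intact and simply nicked circles largely survive. To cancel the enrichment, we would need to lose mitochondrial molecules proportionally as fast as genomic ones, which is unlikely unless the extracts are badly degraded.

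What else reaches the pore? Without a cleanup, we carry over nucleotides, peptides and proteinase K, all far outnumbering the DNA. However, nucleotides and small peptides are mostly too small and fast to register. Proteinase K is compact and weakly charged, so its signals should generally differ from the sustained blockades of kilobase DNA. Both aliquots receive the same amount, so occasional misclassification would put a floor under our genomic count and compress the difference. Erasing it would require that background to dominate even after short digestion, which an enzyme-only blank would reveal.

We should therefore expect a higher mitochondrial-to-genomic event ratio after extended treatment, because genomic events fall while mitochondrial events stay roughly steady. We can't predict the fold change from these details, and it will level off as digestion nears completion.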